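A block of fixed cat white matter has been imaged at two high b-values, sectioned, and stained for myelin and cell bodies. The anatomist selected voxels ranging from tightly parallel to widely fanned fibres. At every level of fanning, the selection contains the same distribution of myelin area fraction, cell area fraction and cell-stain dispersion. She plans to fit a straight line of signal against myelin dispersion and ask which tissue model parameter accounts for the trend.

Start with how a voxel produces its signal. Each fibre contributes according to its angle to the gradient. Spreading the fibres redistributes signal among directions, which lowers the l=2 anisotropy but preserves the l=0 spherical mean. Replacing axons with extra-axonal space lowers anisotropy similarly and also shifts the mean.

Collect these two invariants from every shell in y. For centred dispersion d and centred myelin density m, a linear approximation gives

y = y₀ + β_d·d + β_m·m + noise.

Regressing on d alone therefore yields an expected slope of

s = β_d + β_m·Cov(d, m)/Var(d).

Each other stain metric adds a similar term. Where fanned regions are poor in myelin, the covariance is negative, and the borrowed shift in the mean can make axon replacement win. That circumstance calls for joint regression.

Here, density has the same distribution at every level of d, as do both cell metrics. The covariances vanish, leaving s = β_d. Her straight line estimates the right quantity.

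She should fit it with an intercept, which estimates y₀. The change across the sample is Δy = sδ, where δ is the 0.1th to 99.9th percentile range of d. A voxel bootstrap supplies its covariance C.

To predict that change, she draws about 20,000 parameter sets from priors for fixed white matter and perturbs each parameter, trading fractions in pairs to preserve their sum. From these she learns the derivative's mean μ and covariance Σ as functions of baseline.

A change of size a then has mean aμ and covariance a²Σ. Adding independent estimation error gives

Δy ~ N(aμ, a²Σ + C).

Integrating over a in both directions and normalising across candidates gives their probabilities. These only rank single changes, and unstained features remain uncontrolled. She finishes by plotting predicted against observed patterns and computing their chi-squared distance, expecting level means for pure dispersion.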